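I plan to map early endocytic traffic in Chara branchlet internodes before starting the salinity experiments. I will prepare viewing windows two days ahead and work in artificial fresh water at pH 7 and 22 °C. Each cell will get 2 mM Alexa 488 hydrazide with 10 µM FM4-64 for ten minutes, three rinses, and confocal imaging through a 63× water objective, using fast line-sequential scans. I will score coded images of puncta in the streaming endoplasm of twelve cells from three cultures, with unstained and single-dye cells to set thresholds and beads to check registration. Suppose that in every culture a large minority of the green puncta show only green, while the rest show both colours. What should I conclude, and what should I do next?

Green-only puncta would tempt me to propose a second uptake route, but any vesicle that takes in medium also takes in plasma membrane. I first need to know whether that membrane was stained when it budded.

Chloroplast autofluorescence and bleed-through are covered by my unstained and single-dye cells. Streaming should barely displace puncta between line-sequential scans, and the beads check registration. Window damage has had two days to heal, and recurrence across three cultures argues against a few injured cells. A bias in labelling, however, would recur every time.

My two dyes are very unequally supplied. The hydrazide is anionic, in 200-fold excess, and should cross the wall with little binding. FM4-64 is a dilute cation facing a thick, negatively charged wall that may soak it up for several minutes. Pairing with the hydrazide could lower its free concentration further. Vesicles formed early in my ten-minute pulse could therefore contain plenty of green and too little red to detect. If so, giving FM4-64 a head start should largely remove that class, whereas a route that excludes the dye should persist. I think delayed staining is the likelier explanation, although membrane and contents could also be sorted apart within ten minutes.

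For now I will conclude only that some hydrazide-containing compartments lack detectable FM4-64. Before the salinity work, I will give cells FM4-64 alone for ten minutes, then the usual mixed pulse, alongside simultaneously labelled cells from the same three cultures. With imaging and thresholds unchanged, I will score the fraction of green puncta lacking red, since preloading will itself create red-only puncta. If that fraction collapses, I will adopt preloading. If it holds despite a brightly stained plasma membrane, sorting or a distinct route becomes worth pursuing.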